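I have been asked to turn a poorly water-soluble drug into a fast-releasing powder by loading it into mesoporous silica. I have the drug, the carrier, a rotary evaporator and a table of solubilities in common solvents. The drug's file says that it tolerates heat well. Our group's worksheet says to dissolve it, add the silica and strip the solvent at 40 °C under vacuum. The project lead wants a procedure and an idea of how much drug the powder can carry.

The line I need to change is the evaporation temperature. Stripping at 40 °C can leave crystals and slow the release, probably because the cool solution saturates before the silica has adsorbed the drug. Hot solvent keeps it dissolved longer. Turning up the bath under vacuum won't help, since pressure sets the temperature at which the liquid boils.

I'll pick a solvent that dissolves the drug well and start at 30% loading, with 2.4 g of drug dissolved in 100 mL and 5.6 g of silica added. I'll rotate at about 50 rpm with the system vented and boil at atmospheric pressure until I see no liquid, allowing up to about 30 minutes. Only then will I go below 10 mbar for 30 minutes. The best temperature for that drying is unsettled, and I need to check residual solvent afterwards.

Fresh and stored samples will both get calorimetry and X-ray diffraction. Melting at the drug's usual temperature suggests external crystals, while a lower melting peak suggests confined ones. Diffraction can catch traces that calorimetry misses. Since nearly amorphous powders can still release very differently, I also need dissolution under non-sink conditions, followed for two hours to catch precipitation.

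Support for this comes only from fenofibrate on one silica at bench scale, so I'll make a 40 °C batch alongside. I'll calculate f2 = 50 log10[100/√(1 + D)], where D is the mean squared difference in percent released across time points. Below 50, the profiles differ, and the curves will show which is faster.

The loading question comes last, because a cool process could make the carrier's capacity look too low. With the temperature fixed, I'll vary the loading and keep the highest that releases quickly and stays amorphous in storage. If the drug does degrade, I'll move to a lower-boiling solvent or the highest temperature it tolerates.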